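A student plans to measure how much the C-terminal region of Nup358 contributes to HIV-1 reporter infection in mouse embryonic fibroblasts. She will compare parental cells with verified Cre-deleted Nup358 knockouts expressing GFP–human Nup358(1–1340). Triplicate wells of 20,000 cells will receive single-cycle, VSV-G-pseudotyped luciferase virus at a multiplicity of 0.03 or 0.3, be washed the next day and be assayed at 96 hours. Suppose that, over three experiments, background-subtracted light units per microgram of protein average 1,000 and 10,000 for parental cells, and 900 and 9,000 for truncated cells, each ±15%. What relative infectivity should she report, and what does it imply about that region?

I get the same ratio at both doses, since 900/1,000 and 9,000/10,000 are each 0.90. If the 15% errors are independent, they combine to roughly 21% of that ratio, or about ±0.19, so the 10% shortfall is well within the scatter.

Could incoming capsid be saturating a block in the truncated cells and hiding a defect? Multiplicity counts only infectious units, so there may be many more particles than it suggests. But saturation should make the truncated cells look worse at the lower dose and produce a more than proportional rise with dose. Here, tenfold more virus gives tenfold more signal in both lines. The block would have to be fully saturated already at a multiplicity of 0.03, which I find unlikely.

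I also note that the lines differ in more than the missing region, because one expresses a tagged human fragment and the other native mouse protein. That could shift the ratio modestly, and a full-length human rescue would help resolve a small contribution. Concealing a severalfold defect, however, would require an almost exactly offsetting advantage, and nothing here suggests one.

I would report relative infectivity of about 90% of parental, roughly ±20 percentage points, at both multiplicities, with no detectable reduction. The region beyond residue 1340, including the cyclophilin homology domain, is largely dispensable for single-cycle, VSV-G-pseudotyped HIV-1 reporter infection in these mouse fibroblasts. A modest contribution remains possible, and the result does not settle its role in human T cells or macrophages.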